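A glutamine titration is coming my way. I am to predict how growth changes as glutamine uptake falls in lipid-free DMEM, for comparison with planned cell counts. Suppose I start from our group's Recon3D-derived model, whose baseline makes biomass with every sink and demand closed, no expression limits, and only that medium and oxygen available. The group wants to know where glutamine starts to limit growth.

Lipid-free medium makes me think of Recon3D 3.01, which cannot make its Rtotal acyl groups and only appears to grow there because a sink feeds it triglyceride. A descendant that failed once its sinks were shut would be a candidate for acyl-CoA pooling.

Our baseline already grows with them shut and no lipid coming in, so it has a route to the biomass lipids it needs. There is nothing to patch. I will keep the model as it is, lower the glutamine bound stepwise, and report where maximum biomass begins to fall.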